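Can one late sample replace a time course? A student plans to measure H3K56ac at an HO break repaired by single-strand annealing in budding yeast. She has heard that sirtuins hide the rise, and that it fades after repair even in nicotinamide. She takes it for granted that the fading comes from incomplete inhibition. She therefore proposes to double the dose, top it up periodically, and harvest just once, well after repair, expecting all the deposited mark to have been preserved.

The shortcut treats a possibility as a fact. Sirtuin deacetylation does prevent the mark from building up, but the reason it later fades in nicotinamide is unsettled. Incomplete inhibition is one candidate, and histone exchange is another. If the marked histones are being replaced, extra inhibitor will not hold them in place, and the late sample could be negative despite an earlier rise. A higher dose might also disturb repair.

The dependable design catches the signal while it is present. Matched cultures, with and without 25 mM nicotinamide, are sampled before cutting and at close intervals from HO induction through repair. The quantity (H3K56ac IP/input)/(H3 IP/input) is determined 0.6 kb from the break and at an uncut locus such as SMC2, and compared with each culture's pre-cut value. A rise only at the treated break fits masking, provided repair and total H3 recovery are similar in the two cultures.

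The student can add a higher-dose arm to see whether it prolongs the signal. Her main experiment should remain the closely sampled, paired time course.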